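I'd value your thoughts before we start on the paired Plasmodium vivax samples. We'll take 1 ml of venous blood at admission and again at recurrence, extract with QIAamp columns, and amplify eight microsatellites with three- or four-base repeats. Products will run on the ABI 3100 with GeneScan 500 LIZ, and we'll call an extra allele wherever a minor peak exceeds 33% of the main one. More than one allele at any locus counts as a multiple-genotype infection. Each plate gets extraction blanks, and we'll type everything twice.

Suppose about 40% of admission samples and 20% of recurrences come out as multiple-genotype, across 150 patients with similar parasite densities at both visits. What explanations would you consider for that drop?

That's about 60 patients falling to 30, too much to blame comfortably on chance, though I'd confirm with McNemar's test. Could we be missing minor clones at recurrence? That would need poorer detection at the second visit, but densities are similar, and the blood volume, 33% threshold and duplicate typing are shared. So I'd read it as fewer detectable clones actually circulating.

Admission may combine several inoculations and relapses, whereas a recurrence often passes through a bottleneck. Matching alleles would suggest relapse or recrudescence, while new ones could mean either relapse or reinfection. My leading explanation is relapse from just one or a few hypnozoites, followed by a single new inoculation or one clone surviving treatment.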